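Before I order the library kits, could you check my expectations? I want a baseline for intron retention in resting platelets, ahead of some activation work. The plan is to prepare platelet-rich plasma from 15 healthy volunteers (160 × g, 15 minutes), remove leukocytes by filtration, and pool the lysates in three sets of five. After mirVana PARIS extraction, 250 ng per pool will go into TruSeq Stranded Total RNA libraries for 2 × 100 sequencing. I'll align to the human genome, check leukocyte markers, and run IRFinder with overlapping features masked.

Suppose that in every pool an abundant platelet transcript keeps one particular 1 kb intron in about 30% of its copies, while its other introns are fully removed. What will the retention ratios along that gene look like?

Your libraries use ribosomal depletion and random priming, so spliced and intron-containing copies are both sampled whatever the state of their poly(A) tails. IRFinder then divides intronic depth by the sum of that depth and the spliced junction reads. Because it uses depth, a 1 kb intron gets no extra weight for its length.

Could genomic DNA fill in the introns, given that you don't list a DNase step? It would have to rival the coverage of an abundant transcript. Platelets have no nucleus and you're filtering out the leukocytes, so any remaining traces, spread over the whole genome and both strands, will be far too thin to do that. There's no ongoing nuclear transcription to supply nascent RNA either.

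I'd expect a ratio near 0.3 for that intron and close to zero for the others in all three pools, with a little scatter from sampling and uneven coverage. In the browser, the retained intron should form a continuous shelf at roughly 30% of the flanking exon height. Go ahead and order the kits.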